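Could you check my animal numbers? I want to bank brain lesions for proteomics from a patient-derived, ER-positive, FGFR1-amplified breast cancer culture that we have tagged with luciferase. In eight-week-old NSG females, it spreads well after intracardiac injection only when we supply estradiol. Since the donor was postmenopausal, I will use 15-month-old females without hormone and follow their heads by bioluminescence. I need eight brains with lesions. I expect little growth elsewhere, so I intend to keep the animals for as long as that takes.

Plan for substantial disease throughout the body. The estradiol requirement you know describes these cells in young hosts. Mice older than a year can support ER-positive metastases both inside and outside the brain without supplementation, even after ovariectomy. Your animals could reach a humane endpoint from systemic burden before their brains are ready to collect.

1. Run a pilot that separates age from hormone supply. Include young ovariectomized mice with and without estradiol, and aged mice with and without ovaries. Use the matching aged group for your planning rates.

2. Image head and body separately, assuming that most or all aged mice will develop extracranial tumors. Count a signal as growth only if it rises over time above a tumor-free animal's background.

3. Agree on limits for systemic burden, weight loss and clinical condition with your veterinarian before injecting. Reserve several months, because brain disease will probably advance more slowly than in young supplemented mice.

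4. Inject N = k/(s × p), where k is the number of affected survivors needed, s is survival to collection, and p is brain incidence among survivors. Expect to lose about a third to age. Provisional values of s = 0.65 and p = 0.8 give 8/0.52, rounded up to 16 mice. That yields eight on average, and about 20 gives 90% assurance. Lower s if systemic disease forces early removals in the pilot.

5. Confirm pilot head signals with blinded counts of parenchymal lesions in spaced brain sections. Examine organs ex vivo to locate the body signal.

The evidence rests mainly on one amplified line in NSG mice, so let your pilot decide the final order. Describe the banked tissue as grown under low-estrogen conditions. Estrogen is also made outside the ovaries, and why aging permits the systemic growth is unresolved.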